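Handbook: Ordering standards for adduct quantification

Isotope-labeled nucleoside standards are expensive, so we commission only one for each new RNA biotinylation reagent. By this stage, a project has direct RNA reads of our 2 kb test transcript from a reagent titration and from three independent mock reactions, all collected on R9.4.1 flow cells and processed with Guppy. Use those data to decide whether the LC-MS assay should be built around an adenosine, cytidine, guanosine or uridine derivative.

1. Reserve transcript-wide mismatch curves for confirming dose dependence. U is miscalled most readily, and biotin on C can drive its curve up fastest even after background subtraction. Ordering from those curves could buy the wrong standard.

2. Score each position as its treated error rate minus its own mean mock rate, using mismatches / (matches + mismatches). This is essential because it stops chronically bad sites from leading the ranking.

3. Set read-depth and noise limits from differences among mocks, since poorly covered sites give extreme scores by chance.

4. Count bases among the 100 highest and 100 lowest scores. Shortlist the base enriched in the highest group over both the lowest group and the full transcript, because the strongest changes indicate the parent better than totals do.

5. Repeat with 50 and 200 sites, then with mock against mock. A real preference withstands the first check and disappears in the second.

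6. Look for the predicted adduct mass in a digest before ordering. The ranking is only lightly validated and cannot reveal the adduct's structure.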